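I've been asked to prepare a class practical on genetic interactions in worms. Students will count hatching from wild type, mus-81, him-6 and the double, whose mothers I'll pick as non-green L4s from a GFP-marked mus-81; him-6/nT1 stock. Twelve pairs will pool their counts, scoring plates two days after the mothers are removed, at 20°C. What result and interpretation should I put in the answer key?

Slow embryos being scored as dead would be most people's concern, but two days is ample when hatching normally takes less than one. I am less comfortable that twelve apparently independent results will all trace back to one parental stock. Agreement among observers tests their counting. It cannot test an influence inherited by all their samples, and I can't assume that such an influence ends when the chromosome used for maintenance is lost.

In this case I expect every pair to find no viable progeny from the double, because that is what nT1-derived homozygotes give. The class would conclude that worms cannot survive without both genes. But when mus-81 is balanced over hT2, the same double gives about 15–20%, and it can be propagated. I have no mechanism to offer. The direct comparison comes from one laboratory and background could contribute, though a second allele also supports the hT2 figure.

I'll therefore use mus-81/hT2; him-6, made from mutations outcrossed at least four times and frozen early. I'll hand out non-green L4s from green mothers, since later generations fluctuate. The key will predict about 36% under independence, from 0.84 × 0.43, and an observed 15–20%, meaning a synthetic reduction. If I can't get that stock in time, the key must say that nothing hatched from nT1-derived homozygotes, that the balancer may contribute, and that complete lethality would need confirming through a different one.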